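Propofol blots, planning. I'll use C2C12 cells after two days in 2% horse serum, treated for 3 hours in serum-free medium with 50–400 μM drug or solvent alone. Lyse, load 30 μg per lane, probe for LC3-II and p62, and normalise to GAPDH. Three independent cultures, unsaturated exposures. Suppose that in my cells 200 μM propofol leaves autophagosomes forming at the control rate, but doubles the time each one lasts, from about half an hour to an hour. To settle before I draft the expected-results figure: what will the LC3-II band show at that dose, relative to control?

The LC3-II band should be stronger at 200 μM, at roughly twice the solvent control after normalising to GAPDH.

LC3-II sits on autophagosome membranes, so its level follows the number present, which is the formation rate multiplied by the lifetime. The same rate with double the lifetime gives double the pool. Three hours is about three of the longer lifetimes, enough to get close to the new steady state if the drug acts promptly. Any LC3-II on other membranes would pull the measured ratio somewhat below two.

Could slower clearance make this snapshot misleading? It would if I read the darker band as increased formation, since doubling formation would look much the same. Here, though, the formation rate and lifetime are given, and I am only predicting the band, so that ambiguity leaves the answer unchanged.

For the figure, I'll draw control at 1 and 200 μM propofol at about 2, with even GAPDH bands, and describe it as LC3-II accumulation from slower autophagosome turnover.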